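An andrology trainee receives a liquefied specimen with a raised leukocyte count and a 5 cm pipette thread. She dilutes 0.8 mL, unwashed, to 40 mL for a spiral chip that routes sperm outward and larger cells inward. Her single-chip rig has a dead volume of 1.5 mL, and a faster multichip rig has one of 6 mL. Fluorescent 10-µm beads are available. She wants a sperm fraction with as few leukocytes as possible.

Recirculate the outer output, planning four passes at the washed-cell flow rate and discarding the inner output each time.

Question 1: Why would one pass with good sperm recovery be insufficient?

A thread over 4 cm indicates high viscosity. Even after 50-fold dilution, most leukocyte-sized beads may exit alongside normally focused sperm. One or two passes are spent conditioning the sample, perhaps by removing gel-like material, before purification begins.

Question 2: Which rig should she choose?

She needs the single chip. Her volume falls to roughly 20, 10, 5 and 2.5 mL, so the larger dead volume would cut short the very passes that remove leukocytes.

Question 3: How will she know when she has finished?

She should count sperm and beads after each pass of a spiked test run, multiply the separate fractions of beads retained, and compare that product with her target. Imaging should show beads back at the inner wall. Otherwise, she must dilute further or prewash. Evidence across chips and donors is sparse, so she should also stain for remaining leukocytes.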